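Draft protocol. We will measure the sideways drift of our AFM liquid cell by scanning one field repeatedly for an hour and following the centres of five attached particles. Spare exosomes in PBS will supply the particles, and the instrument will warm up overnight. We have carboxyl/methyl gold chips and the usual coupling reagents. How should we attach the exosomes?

Comments. Start-up heating could exaggerate the drift, but the overnight warm-up covers that.

Bonding soft objects to a support can distort them and leave an unrepresentative remnant. With EDC/NHS on these chips, exosomes are sparser, flatter and apparently smaller than on poly-L-lysine/glutaraldehyde mica, possibly in part because some rupture or escape capture. That would spoil a size measurement, even with a volume correction.

It may well happen here, but you are recording only positions. A flattened vesicle or an anchored fragment moves with the chip exactly as an intact one does, and you need just five. Ordinary coupling will serve.

1. Activate a chip with EDC/NHS and rinse it.
2. Apply the exosomes for 30 minutes, then rinse with PBS.
3. Choose five distinct features and plot their mean displacement against time.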